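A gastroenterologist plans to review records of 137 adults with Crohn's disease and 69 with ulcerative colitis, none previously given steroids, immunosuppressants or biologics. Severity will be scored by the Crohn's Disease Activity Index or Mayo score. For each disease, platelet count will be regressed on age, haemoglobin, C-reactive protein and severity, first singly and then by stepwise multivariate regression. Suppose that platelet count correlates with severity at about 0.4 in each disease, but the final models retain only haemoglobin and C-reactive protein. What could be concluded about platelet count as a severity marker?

The obvious reading is that platelet count rises with disease severity, but says little about it beyond what haemoglobin and C-reactive protein already convey. A correlation of 0.4 corresponds to about 16% shared variance, with approximate 95% intervals of 0.25–0.53 in Crohn's disease and 0.18–0.58 in ulcerative colitis. The pattern makes biological sense, because inflammation drives both C-reactive protein and platelet production, while blood loss and iron deficiency lower haemoglobin and raise platelets.

This reading could be undone if severity, haemoglobin and C-reactive protein were so tightly correlated that the regression could not separate them, making the removal of severity arbitrary. Serious collinearity, with a variance inflation factor of about 5 or more, would require the other predictors to explain at least 80% of the variation in severity. That is implausible for these scores. The Crohn's index includes haematocrit but is dominated by symptoms, and the Mayo score rests on stool frequency, bleeding, endoscopy and physician assessment. Their correlations with these blood tests are usually moderate, roughly 0.3–0.6, which implies inflation factors of about 2 or less and standard errors widened by at most around 40%. Such overlap can account for severity dropping out without making the models uninterpretable. A small independent association could still be missed, particularly among 69 patients, but the same two predictors emerging in both diseases argues against an accident of selection.

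The obvious reading therefore holds. In these untreated patients, platelet count is a modest correlate of severity in both diseases, largely reflecting inflammation and anaemia. It is too weakly related to grade an individual's disease alone, and the study would give no evidence that it adds information once haemoglobin and C-reactive protein are known.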